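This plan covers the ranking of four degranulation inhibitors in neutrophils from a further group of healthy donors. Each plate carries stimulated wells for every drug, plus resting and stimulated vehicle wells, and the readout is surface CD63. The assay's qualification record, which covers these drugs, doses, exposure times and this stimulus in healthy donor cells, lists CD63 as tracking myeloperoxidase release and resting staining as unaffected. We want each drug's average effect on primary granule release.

We will rank the drugs on CD63 against the shared vehicle controls. That analysis is unsafe for uncharacterized treatments, which may stop cargo release while other vesicles still deliver CD63, or may move the resting signal. Here the qualification record addresses both possibilities under the very conditions we are using. Additional cargo assays and drug-specific resting wells are therefore unnecessary.

We will gate on live, single neutrophils and take the median CD63 intensity of each well. Technical replicates will be averaged, and wells failing the routine viability criterion will be omitted. Each donor will contribute one value per drug:

Percent inhibition = 100 × (stimulated vehicle − stimulated drug) / (stimulated vehicle − resting vehicle).

We will present the mean and confidence interval for each drug, using the donor as the unit of replication. Comparisons between drugs will be paired by donor, and drugs that cannot be distinguished will share a rank. Agreement with released cargo would need to be established again only if we changed the compounds or assay conditions.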